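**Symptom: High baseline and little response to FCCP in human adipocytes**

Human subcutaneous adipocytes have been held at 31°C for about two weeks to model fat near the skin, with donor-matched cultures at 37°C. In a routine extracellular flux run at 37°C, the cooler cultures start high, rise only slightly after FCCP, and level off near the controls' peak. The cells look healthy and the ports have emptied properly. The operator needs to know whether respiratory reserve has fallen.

**Possible cause:** The difference between two FCCP maxima can depend on the temperature of the measurement. In cool-adapted mouse adipocytes, basal respiration is two to three times that of controls at either 31°C or 37°C, but a higher maximum evident at 31°C can be lost at 37°C. The trace then mimics exhausted reserve. What caps the rate is unknown, and the evidence is limited to one laboratory's mouse cultures, so test whether human cells behave this way.

**Remedy:**

1. Measure both sets of cultures together at 31°C, and matching sets together at 37°C. This is the decisive step, which further runs at 37°C alone cannot replace.
2. Grow the sets on separate halves of a cut plate, reunite them for measurement, and express rates per unit DNA. Alternatively, replate into adhesive-coated wells and invert overnight, accepting some risk of dedifferentiation for better control of cell number.
3. Allow about 90 minutes without CO2 at the run temperature. Begin with 1 µM FCCP and titrate in all four conditions.
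4. Finish with rotenone and antimycin. Use each well's own residual rate, which may be elevated in adapted cells at 31°C. Calculate basal = initial − residual, maximal = peak − residual, and reserve = maximal − basal.
5. Contrast the cultures at each run temperature, then test each parameter for an interaction between growth and run temperature. A basal-to-maximal ratio near one after warming is a warning sign.

**Verification:** If a higher maximum emerges at 31°C, look for more mitochondrial DNA relative to nuclear DNA, more respiratory complex subunits, and faster ADP-stimulated respiration in isolated mitochondria.

**If no cells remain:** Record the elevated baseline and the similar maxima at 37°C, noting that this setting may mask a gain. Mark capacity and reserve as undetermined pending measurements of both sets at 31°C.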